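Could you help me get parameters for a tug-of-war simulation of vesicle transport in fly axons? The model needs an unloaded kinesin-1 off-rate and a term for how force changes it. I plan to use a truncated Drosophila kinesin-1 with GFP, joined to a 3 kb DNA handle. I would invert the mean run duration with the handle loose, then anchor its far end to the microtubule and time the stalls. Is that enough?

Add bare motors to your loose-handle movies, and distinguish the DNA carriers with Cy5. Loose DNA of this length extends runs by something like half in one or more truncated kinesin-1 constructs, although the amount is not firm. That would lower your apparent unloaded off-rate by about a third.

Fit both populations with a common duration cutoff, invert each mean, and bootstrap their ratio. Nobody has settled which better represents zero load. Unless the ratio sits tightly around 1, calculate the force term against each rate and run your simulation with both parameter sets.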